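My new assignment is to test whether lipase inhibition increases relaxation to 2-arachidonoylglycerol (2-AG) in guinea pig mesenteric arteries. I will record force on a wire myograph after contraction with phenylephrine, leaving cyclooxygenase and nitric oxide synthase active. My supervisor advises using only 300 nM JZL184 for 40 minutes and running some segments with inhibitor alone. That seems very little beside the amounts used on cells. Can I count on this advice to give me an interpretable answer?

I can count on it as a starting dose with a sound check, though it doesn't guarantee enhancement in guinea pigs. In female rat mesenteric arteries with both those enzymes blocked, 300 nM does enhance relaxation to 2-AG and 1-AG, without enhancing anandamide. It protects 2-AG from rapid breakdown, probably by monoacylglycerol lipase. So the amount is not unreasonably small, and using more may relax the artery directly and counterfeit the result I am looking for.

Because my species differs and both enzymes will be active, the control has to be done under my own conditions. I'll contract a few pairs of segments and give JZL184 alone to one member and matched vehicle to the other. I'll watch them for the 40 minutes and a full curve's length afterwards.

If the JZL184 segments fade more, I'll lower the dose and repeat. If they hold just as well, I'll keep 300 nM, add 2-AG cumulatively from 1 nM to 10 µM, and compare curve areas against vehicle, with anandamide alongside for specificity.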